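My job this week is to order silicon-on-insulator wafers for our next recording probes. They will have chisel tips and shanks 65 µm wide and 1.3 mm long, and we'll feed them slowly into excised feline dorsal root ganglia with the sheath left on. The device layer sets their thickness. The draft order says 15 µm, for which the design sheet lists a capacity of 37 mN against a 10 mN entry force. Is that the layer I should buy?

First I need to see where 37 mN comes from. The buckling load is P = π²EI/(KL)², with I = wt³/12. Putting in our width, thickness and length, with E = 169 GPa, I recover that figure at K = 0.7, so the sheet assumes a pinned tip.

That isn't enough to buy wafers on. Shanks this thin often bow or break on the ganglion sheath with just this sort of margin. Perhaps the tip skids or the ganglion rolls, but I don't have to settle that to know that stiffness helps.

I'll use the free-tip worst case, K = 2. The 15 µm shank then carries only 4.5 mN, and getting back to about 37 mN takes double the thickness.

Thicker shanks also need more force to enter, so I'll budget 30 mN, the top of the rough range at this width. Tripling that makes my target 90 mN, which requires about 41 µm. A 45 µm layer gives about 120 mN.

I'll confirm the entry force with a blank too stiff to buckle, and change the draft order to 45 µm.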